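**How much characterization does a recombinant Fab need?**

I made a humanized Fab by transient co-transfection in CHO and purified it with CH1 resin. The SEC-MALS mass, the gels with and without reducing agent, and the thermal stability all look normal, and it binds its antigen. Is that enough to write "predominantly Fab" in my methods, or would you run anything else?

Get a non-reduced intact LC-MS spectrum and search it for three pairings: Fd–light, Fd–Fd and light–light. Fd is your VH-CH1 chain. Each expected mass is the sum of two chains, adjusted for modifications, less 2 Da for every disulfide.

The reason is that BiP fails to retain some humanized heavy chains, which get secreted as covalent homodimers even in a co-transfection. Your resin, SEC-MALS, gels and melt can all look normal with that product. Binding only shows that some Fab is there.

If you see Fd–Fd, measure the calibrated molar Fd:light ratio, R, on resolved, reduced chains. With only Fab and homodimer in the tube, (R−1)/(R+1) is your dimer fraction. Then repeat the transfection with extra light-chain DNA and check mass and binding again. An Fd-only transfection is a useful test of susceptibility, though it cannot give your batch's purity.

How common this is remains uncertain, and your sample may be clean. Without pairing data, however, your methods should say that it could be Fab, Fd homodimer or both.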